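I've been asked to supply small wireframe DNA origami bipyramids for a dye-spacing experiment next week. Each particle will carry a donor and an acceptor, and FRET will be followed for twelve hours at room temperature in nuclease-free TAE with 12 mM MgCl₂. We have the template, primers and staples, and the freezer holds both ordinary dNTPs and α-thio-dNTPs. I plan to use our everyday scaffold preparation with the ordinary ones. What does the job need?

My first thought is whether I need to choose a phosphorothioate level. That matters when particles face nucleases, as in serum. There I would start by replacing 20% of each dNTP and compare against an unmodified control, because small wireframes made with 35% or more can fold worse and last less well while the PCR still gives product.

These particles, though, will spend all twelve hours in nuclease-free buffer. There is nothing for the analogues to protect against, and adding them could cost me some scaffold yield. With none in the reaction, the folding trouble from heavy substitution can't arise either. The everyday preparation is the right one.

I'll set up asymmetric PCR on our template with 1 µM forward primer, 20 nM reverse primer, 2 mM MgSO₄ and 200 µM total ordinary dNTPs, using 1.25 U AccuStart Taq HiFi per 50 µL. Then I'll run the product on a gel, cut out the single-stranded scaffold band, purify it and measure its concentration.

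For folding, I'll mix the scaffold with a tenfold excess of staples and anneal overnight in TAE with 12 mM MgCl₂. I need one batch with both dyes and another with only the donor, so that I have a reference for calculating transfer efficiency.

Next morning I'll run both batches beside bare scaffold and look for one clean folded band, since a good amount of scaffold never guarantees assembly. If the atomic force microscope is free, I'll look at the shapes too. I'll remove spare staples so that loose labelled strands don't distort the fluorescence, and I'll keep the particles in the same magnesium buffer, using clean tubes and tips.

I don't need a substitution series or a serum test for this job. I'll leave the analogues in the freezer and make the unmodified scaffold as planned.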